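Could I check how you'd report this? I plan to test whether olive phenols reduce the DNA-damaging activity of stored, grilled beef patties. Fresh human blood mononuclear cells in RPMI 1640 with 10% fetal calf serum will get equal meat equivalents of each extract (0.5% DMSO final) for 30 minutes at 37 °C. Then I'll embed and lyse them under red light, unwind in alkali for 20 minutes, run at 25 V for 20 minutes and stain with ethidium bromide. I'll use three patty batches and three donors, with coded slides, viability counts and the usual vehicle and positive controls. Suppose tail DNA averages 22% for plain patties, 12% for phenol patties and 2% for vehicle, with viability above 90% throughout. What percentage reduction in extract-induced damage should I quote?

I first need to separate the damage caused by the extracts from what the cells would show anyway. Could the DMSO itself be breaking DNA? At 0.5% for 30 minutes, that is unlikely, and the vehicle control measures it directly. Its 2% tail DNA is an ordinary background for healthy mononuclear cells. Even if the solvent caused all of that, it could not explain readings of 12% and 22%, and both extracts contain the same concentration, so subtracting the vehicle accounts for it.

I also wonder whether dying cells or a saturated assay could distort the comparison. Viability above 90% after such a short exposure makes cell death an unlikely explanation for a ten-point gap, and 22% tail DNA is comfortably within the comet assay's working range.

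That leaves the arithmetic. Plain patties induce 22 − 2 = 20 percentage points of tail DNA above background, while phenol patties induce 12 − 2 = 10. The reduction is therefore (20 − 10)/20. Using the raw readings would give about 45%, but that denominator includes background damage which the extract did not cause.

I'd quote a 50% reduction in extract-induced DNA damage, measured as vehicle-corrected percentage tail DNA at equal meat equivalents, and give the three means of 22%, 12% and 2% alongside it.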